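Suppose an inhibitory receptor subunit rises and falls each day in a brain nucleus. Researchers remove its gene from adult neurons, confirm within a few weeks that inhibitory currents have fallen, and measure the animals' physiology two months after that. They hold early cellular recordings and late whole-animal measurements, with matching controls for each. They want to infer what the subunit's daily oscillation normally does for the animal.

Write inhibition as I(t) = M + R(t), a mean plus a daily rhythm. Let the nucleus's output be N × f(I), where N counts living neurons and f describes their response.

The question concerns R alone. Deletion disrupts R but also lowers M, and sustained disinhibition can reduce N. With hypothalamic GABA-A γ2, cells can appear simply disinhibited at four weeks and die by eight to twelve. Recordings measure f among survivors, so they cannot reveal N. The late phenotype may therefore be a lesion's.

Two requirements follow. First, measure N through the endpoint. At four, eight and twelve weeks, count neurons independently of the reporter and stain for cleaved caspase-3, including Cre-injected wild types. The evidence covers one subunit in one nucleus, so determine your own time course.

Second, remove R while preserving M. Pair the floxed gene with a Cre-activated constitutive copy, switching in adulthood to avoid developmental compensation. Verify constant, near-normal protein at four daily times, retained currents without day–night differences, and unchanged N. Only then attribute the phenotype to R.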